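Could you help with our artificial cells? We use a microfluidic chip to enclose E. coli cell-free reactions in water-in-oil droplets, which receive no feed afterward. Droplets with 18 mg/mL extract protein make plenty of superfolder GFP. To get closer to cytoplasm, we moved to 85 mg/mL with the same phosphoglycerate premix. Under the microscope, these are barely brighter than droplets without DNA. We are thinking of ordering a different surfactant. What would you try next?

Hold off on the surfactant and raise the nucleoside triphosphates (NTPs) first. Each droplet is a tiny batch reaction, and concentrated extract works best at higher NTP levels than dilute extract does. Your unchanged premix could explain much of the loss.

Make a separate stock for which 1× gives ATP and GTP at 1 mM each, and CTP and UTP at 0.67 mM each. In tubes, cross 1×, 2× and 3× with your two extract concentrations. Go on toward 6× if the dense series has not leveled off. The dilute series may get worse, which is expected. Keep phosphoglycerate throughout, as the optimum depends on the energy source.

Then titrate magnesium at the winning level, since every 1× contributes around 3.3 mM of nucleotide that binds it. Include the magnesium in your lysate. To avoid extract autofluorescence, read the GFP band of unboiled samples on an SDS gel alongside purified standards.

Finally, encapsulate the original and improved mixtures side by side on separate days. I would hope for output approaching your dilute droplets, but the exact amounts need checking in your system.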